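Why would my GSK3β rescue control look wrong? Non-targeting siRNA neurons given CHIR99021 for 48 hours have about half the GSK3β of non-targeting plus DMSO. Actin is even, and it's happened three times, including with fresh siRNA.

Your control is probably fine. A day or two of CHIR99021 can lower total GSK3β protein as well as inhibit its activity, so the treated lane need not match DMSO. Both groups received the same siRNA, and a repeatable drop with even actin fits a drug effect.

The size of the drop depends on the cells and dose, so treat untransfected neurons with DMSO or CHIR99021 for 6, 24 and 48 hours. A similar drop rules out transfection. Blot with an antibody against a different GSK3β epitope, using whole-cell SDS lysates and a total-protein stain. If the drop disappears, suspect epitope masking or loss into the discarded pellet. Check βIII-tubulin too, since actin can hide selective neuron loss, and lower the dose if it falls.

If the drop holds, report it, compare knockdown against non-targeting siRNA within each drug condition, and judge rescue by a downstream readout such as β-catenin or Axin2.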